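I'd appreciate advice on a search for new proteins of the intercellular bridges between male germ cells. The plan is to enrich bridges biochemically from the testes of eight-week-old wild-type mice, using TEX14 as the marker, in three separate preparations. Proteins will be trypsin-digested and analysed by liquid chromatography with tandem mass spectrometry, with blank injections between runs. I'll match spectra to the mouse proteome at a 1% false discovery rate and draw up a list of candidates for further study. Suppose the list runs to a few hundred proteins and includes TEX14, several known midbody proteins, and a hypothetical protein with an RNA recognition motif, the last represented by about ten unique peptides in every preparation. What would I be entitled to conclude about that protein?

The obvious reading is that this hypothetical protein is really made in the testis, is reproducibly present in your bridge fraction, and is a good candidate for a new bridge component. About ten unique peptides in each of three preparations is a secure identification. A 1% false discovery rate won't plausibly produce that by chance, and the blanks guard against carryover. Recovering TEX14 and midbody proteins shows that the enrichment captured the right structures.

What could undo it is that the fraction also contains other testis material. Some of your few hundred proteins will be passengers, and germ cells are rich in RNA-binding proteins and granules that could co-purify in every preparation. That would defeat a claim that you had proved the protein sits in the bridge. But you are drawing up candidates for further study, and a screen of that kind is expected to include passengers. Impurity doesn't weaken the identification or give you a reason to drop this protein.

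The natural next step is to stain testis sections with a validated antibody and look for overlap with the TEX14 rings. The motif suggests that the protein may bind RNA, although it doesn't establish that or a role at the bridge.

So the first reading holds. You can report a confidently identified protein with an RNA recognition motif in the bridge-enriched fraction, and put it high on your list for localisation.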